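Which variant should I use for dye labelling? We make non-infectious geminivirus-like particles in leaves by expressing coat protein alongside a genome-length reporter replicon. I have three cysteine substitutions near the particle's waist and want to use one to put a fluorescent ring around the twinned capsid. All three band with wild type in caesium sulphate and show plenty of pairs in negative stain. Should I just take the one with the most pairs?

Ranking by pair count is the natural first move, but it could select a variant with no fused waist. With genome-length DNA, protein that cannot build that interface can still make abundant "doubles", two separate isometric shells lying together. They band normally because density mainly reflects the protein-to-DNA ratio.

Rescore your images blind, alongside wild type made the same way. Count a pair as geminate only if a straight junction crosses its full width. Two rounded outlines indicate a double. Then rank your variants by geminates/(geminates + doubles + singles).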